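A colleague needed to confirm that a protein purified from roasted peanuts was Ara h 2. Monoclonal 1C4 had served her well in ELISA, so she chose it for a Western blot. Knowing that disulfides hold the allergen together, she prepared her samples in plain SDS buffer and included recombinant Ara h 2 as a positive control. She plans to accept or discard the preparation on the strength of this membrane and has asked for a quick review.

Unless the sample is reduced, 1C4 can completely miss roasted peanut Ara h 2 on a blot while still detecting the recombinant protein. Her control could therefore pass while she discards good material. Neither the disulfides nor the ELISA justifies leaving out reductant. She should heat both proteins at 95 °C for 10 minutes in SDS buffer with 75 mM DTT, then load 2 µg each. Two natural bands near 16–18 kDa support identity. The evidence covers only this antibody and source, so other pairings need testing both ways.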